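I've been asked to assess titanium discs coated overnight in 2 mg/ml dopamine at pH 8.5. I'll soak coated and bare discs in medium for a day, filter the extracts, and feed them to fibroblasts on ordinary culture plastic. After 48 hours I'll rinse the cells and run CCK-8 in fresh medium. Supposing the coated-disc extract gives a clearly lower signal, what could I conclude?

Coloured material reacting with the reagent is unlikely after rinsing and changing medium. Still, a late total on an adhesive material gives me pause, because a surface can reduce cell numbers without releasing anything harmful. Cells growing on polydopamine can attach better but divide more slowly, so their signal starts high and drops below controls over 24–72 hours, with normal activity per cell. That is unexplained and varies between labs, and I'd check it if seeding onto discs.

But it requires contact with the coating, and my cells only ever sit on plastic. I'll run the extract test as usual. A reproducible drop would mean that the coated discs change the medium in a way that reduces total metabolic activity.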